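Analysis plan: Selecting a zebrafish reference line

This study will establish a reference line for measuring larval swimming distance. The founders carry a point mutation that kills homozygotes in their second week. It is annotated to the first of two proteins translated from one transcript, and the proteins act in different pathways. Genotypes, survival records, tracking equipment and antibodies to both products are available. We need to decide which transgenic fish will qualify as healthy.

The reference will carry both coding sequences intact and naturally arranged, unless the second protein proves unaffected. One mutation can deplete both products despite their separate functions, so single-gene rescue could yield surviving but weak swimmers.

Because the evidence comes from one fly allele, replicate day-five westerns will compare wild type, mutants, single-gene rescues and two-gene rescues. Relative abundance will equal (second protein / loading control) divided by the wild-type ratio. Qualification requires abundance near 1 and swimming comparable to background-matched wild type, with malformed larvae counted before any exclusions.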